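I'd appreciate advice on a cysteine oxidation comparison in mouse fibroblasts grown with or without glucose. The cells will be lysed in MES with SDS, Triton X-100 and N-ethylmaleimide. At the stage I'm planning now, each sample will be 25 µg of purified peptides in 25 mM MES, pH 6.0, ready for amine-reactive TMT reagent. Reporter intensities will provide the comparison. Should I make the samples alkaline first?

Yes. Raising the pH is needless when intact protein is being captured on SP3 magnetic beads from MES and detergent lysate, since that works well at pH 6.0. You will have peptides awaiting TMT, whose reaction needs unprotonated amines and runs poorly in acid.

Follow the standard procedure. Remove the MES on C18, dry the peptides and dissolve them in 100 mM HEPES, pH 8.5. Add the TMT reagent in anhydrous acetonitrile, allow an hour at room temperature, then quench with hydroxylamine and combine the channels.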